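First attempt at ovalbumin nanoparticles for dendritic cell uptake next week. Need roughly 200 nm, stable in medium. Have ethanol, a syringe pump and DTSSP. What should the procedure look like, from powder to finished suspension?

I'd desolvate with four volumes of ethanol, then collect the particles and crosslink them in buffer. DTSSP present during desolvation can enlarge particles, probably by bridging the crowded proteins. Use low-endotoxin ovalbumin, since ordinary grades can activate dendritic cells.

- Dissolve it at 6 mg/mL in PBS, without crosslinker, and filter at 0.22 µm. Avoid Tris or glycine, which consume DTSSP.
- Stir 0.5 mL at 600 rpm at room temperature and pump in 2 mL ethanol at 1 mL/min. It should turn milky.
- Pellet at about 18,000 g for 10 minutes, remove the supernatant and sonicate into 0.5 mL PBS.
- Promptly add freshly dissolved DTSSP to 5 mM and stir for an hour at 4 °C. Quench with 50 mM Tris, pH 7.5, for 15 minutes.
- Spin at 18,000 g for 20 minutes and wash twice in sterile PBS, resuspending with brief sonication on ice.
- Measure protein by BCA, adjust to 1 mg/mL and refrigerate without freezing.

Aim for a DLS polydispersity below 0.2, and expect some tuning. If particles are too large, reduce the salt first, then the protein concentration. Check protein recovery, since unfixed ovalbumin particles may redissolve in PBS. If they do, include the lowest DTSSP dose that preserves them during desolvation, and recheck size. If they dissolve during washing, increase the DTSSP in the buffer step.

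Check size after 24 hours in complete medium at 37 °C, alongside a medium blank. DTSSP is cleaved by reducing agents, so omit 2-mercaptoethanol during uptake, or use noncleavable BS3 if you need it present.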